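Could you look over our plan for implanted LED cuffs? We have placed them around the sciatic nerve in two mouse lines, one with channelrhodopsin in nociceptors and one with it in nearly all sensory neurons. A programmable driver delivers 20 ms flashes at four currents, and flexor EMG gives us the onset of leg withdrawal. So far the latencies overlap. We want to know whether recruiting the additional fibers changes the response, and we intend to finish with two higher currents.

Each of your latencies follows a nearly synchronous volley, because abrupt light recruits axons together. That can make different fiber populations look alike, and higher currents preserve the synchrony. Gradual recruitment may give touch fibers time to inhibit nociceptive signaling, although this mechanism is untested.

I would spend the remaining sessions varying the light's time course.

1. Calibrate a spare cuff so that optical output rises linearly, I(t) = Imax × t/15, with t in seconds.
2. Pilot Imax until the quicker line withdraws at around 1–2 s, then fix it for everyone.
3. Counterbalance flashes with at least seven ramps per mouse, two minutes or more apart, stopping at withdrawal.
4. Plot cumulative latencies for both waveforms, keeping nonresponses as censored observations.
5. Compare each mouse's ramp median and coefficient of variation (SD/mean) between lines. An animal that alternates between early and late responses can have an ordinary median.

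Run full ramps in implanted opsin-negative mice to check for heating. These settings come from limited work with skin illumination, so your pilot must establish whether they suit cuffs.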